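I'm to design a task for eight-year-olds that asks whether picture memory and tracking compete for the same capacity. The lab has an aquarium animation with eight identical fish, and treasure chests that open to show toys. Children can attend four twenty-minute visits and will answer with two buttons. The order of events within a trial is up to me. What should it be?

The natural story is to hide the toys, play the fish game, and return to the chests. But that makes one activity a detour within the other. Participants probably give a detour their best effort, at the expense of whatever they were keeping for later, so competition may leave a mark on only one score.

Adults who track during a colour memory delay often show no tracking cost, even with difficulty calibrated and tracking reported first. I can't assume that children do likewise, but I might see forgotten toys and intact fish tracking, and mistakenly infer that tracking has its own capacity.

So both activities will begin and end together. The chests open while the target fish are ringed, with the exposure piloted upwards from the adult 1.2 seconds. The chests stay shut during swimming, then reopen just as one fish is ringed. Only then does a voice ask one randomly chosen question, about either toys or fish. I'll tune each task to about 75% per child, using the same animation for baselines. If they compete, both accuracies should drop.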